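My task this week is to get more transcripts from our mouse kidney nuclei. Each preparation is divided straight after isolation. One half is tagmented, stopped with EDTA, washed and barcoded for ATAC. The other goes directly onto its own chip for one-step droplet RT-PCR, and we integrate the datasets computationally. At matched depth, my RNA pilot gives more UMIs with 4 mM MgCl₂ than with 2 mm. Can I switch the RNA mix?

I'll switch to 4 mM and judge it by the usual RNA metrics. I would hesitate if tagmented nuclei were entering these droplets, because extra magnesium can apparently revive leftover Tn5 and, along with free adapters, lower the ATAC fraction of reads in peaks. That is when decoy DNA and an adapter blocker earn their place. But my RNA half never meets Tn5, and my ATAC half never meets this mix. There is nothing to suppress, so I'll confirm the gain on a fresh preparation and update the protocol.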